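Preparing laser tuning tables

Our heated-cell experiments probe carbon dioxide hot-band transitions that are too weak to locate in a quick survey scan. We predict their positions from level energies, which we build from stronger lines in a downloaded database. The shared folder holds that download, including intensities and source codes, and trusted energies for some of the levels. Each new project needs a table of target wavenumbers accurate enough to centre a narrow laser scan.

1. Obtain the parent list named by the source codes before pooling any lines. A database can carry correct positions under wrong branch letters, and pooling by upper J then mixes levels, potentially moving targets far outside the scan.

2. Pair fully assigned records by lower state, wavenumber (within 0.005 cm⁻¹) and intensity (within twofold, under matching conventions). Ignore branch, upper J and upper parity, because those are being tested.

3. Count agreeing, differently labelled and unmatched lines. The fault is documented only narrowly, in a different molecule, so our own count decides whether repair is needed.

4. Resolve conflicts by testing E″ + ν against trusted allowed levels with J′ = J″ − 1, J″ or J″ + 1, since either list could be wrong. Amend branch and parity, retain the originals, and set unresolved lines aside.

5. Average E″ + ν by corrected upper level, using only empirical positions, because relabelling cannot improve calculated ones.

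6. Subtract the appropriate level energies to obtain each target. Every energy now represents a single state.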